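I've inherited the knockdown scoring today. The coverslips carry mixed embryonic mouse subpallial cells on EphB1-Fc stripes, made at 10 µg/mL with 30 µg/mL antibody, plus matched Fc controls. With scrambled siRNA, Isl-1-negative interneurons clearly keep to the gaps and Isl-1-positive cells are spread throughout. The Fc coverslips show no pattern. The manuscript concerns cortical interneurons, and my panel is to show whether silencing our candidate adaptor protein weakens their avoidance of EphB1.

Is this coating strong enough for the job? It would worry me if I had to say whether the Isl-1-positive cells respond. A dose that drives interneurons away can fall short of stopping striatal neurons, and I would want about five times more before calling those indifferent.

But my panel asks only about interneuron avoidance, and the scrambled condition already displays it clearly. That gives me the baseline against which a loss would show. The standard dose is right, and I can score the slides I have.

I'll code the filenames so that I am blind to treatment, then count Isl-1-negative neuronal somata on and between the stripes. Including the positive cells would dilute the effect. After dividing each count by its lane area, I'll compute D_on/(D_on + D_off) per coverslip and compare knockdown with scrambled siRNA across independent preparations.

If knockdown moves the value up toward 0.5 while the Fc controls stay there, I'll report weakened repulsion. No new coatings are needed, so counting starts this afternoon.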